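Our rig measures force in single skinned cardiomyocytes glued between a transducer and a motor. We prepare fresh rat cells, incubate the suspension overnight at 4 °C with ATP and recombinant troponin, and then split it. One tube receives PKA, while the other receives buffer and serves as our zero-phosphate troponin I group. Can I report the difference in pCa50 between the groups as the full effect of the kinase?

That difference could understate the effect, because your control may hold almost 1 mol phosphate per mol troponin I. The likely, though unproven, cause is kinases that survive skinning and act on the new troponin overnight, despite the cold and without added cAMP.

Dephosphorylate after exchange, just before splitting. Rinse the cells free of ATP and EGTA, then give them lambda phosphatase (3,000 units/mL, 1 mM MnCl₂) for an hour at room temperature. Wash thoroughly with relaxing solution and proceed without delay. Confirm by Phos-tag blotting that the time-matched buffer group stays under 0.1 mol/mol.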